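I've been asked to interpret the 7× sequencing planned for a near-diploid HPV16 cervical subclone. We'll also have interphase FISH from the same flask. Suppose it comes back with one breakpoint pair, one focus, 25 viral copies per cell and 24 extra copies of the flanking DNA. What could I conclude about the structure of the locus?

I'd be leaning on agreement between two rough totals. Such agreement feels like complete accounting, yet leaves room for a component nobody has detected.

The amplified flank would support alternating viral and host units. The undetected component could be a virus-only tandem array, probably easy to miss because its two host junctions attract so few reads. Writing "25 copies at this locus" might overstate the site and erase a second structure.

Even with one focus and one breakpoint pair, then, I could say only that the data support an alternating array without excluding virus-only ones. To go further I need a single-cutter Southern, probed for virus, alongside a non-cutter control for episomes. I'll multiply 25 by the junction bands' share of signal, then compare that with the highest alternating counts from two-colour fiber-FISH, scoring about a hundred virus-positive fibers, flankless ones included.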